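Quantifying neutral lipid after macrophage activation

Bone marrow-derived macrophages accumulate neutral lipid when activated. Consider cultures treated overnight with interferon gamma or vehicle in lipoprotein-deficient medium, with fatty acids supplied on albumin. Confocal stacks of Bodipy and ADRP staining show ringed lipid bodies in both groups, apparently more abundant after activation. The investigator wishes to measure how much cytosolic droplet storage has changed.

The usual approach scores every ADRP-ringed Bodipy body as a droplet, and its weakness is that a ring does not exclude a lysosomal membrane. This matters when macrophages take up lipoprotein that their lysosomes cannot process. With cholesteryl hemisuccinate-enriched LDL, ADRP may encircle apparently endolysosomal deposits, and the ringed bodies must be examined for LAMP-2. Laboratories disagree about this effect, so readers using such particles should confirm it by co-staining their own cultures.

In the present example, the medium is lipoprotein-deficient and contains no hemiester. Fatty acids supplied on albumin are converted to triglyceride at the endoplasmic reticulum, so there is no load of LDL esters to become trapped. The ordinary reading of ADRP therefore applies, and no additional marker is needed.

Acquire both groups with identical settings, outline the cells, and segment the Bodipy bodies bearing ADRP rims. Add up their volumes within each cell and average these totals for each independent preparation. Report the ratio of activated to vehicle values as the change in droplet storage.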